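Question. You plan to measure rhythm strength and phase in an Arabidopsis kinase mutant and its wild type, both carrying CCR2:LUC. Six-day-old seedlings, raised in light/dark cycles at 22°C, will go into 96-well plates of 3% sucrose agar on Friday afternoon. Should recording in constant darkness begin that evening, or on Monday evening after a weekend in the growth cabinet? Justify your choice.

Model answer. The options share a test but differ in what precedes it. Organisms bring their recent physiological state into an assay, so preparation can shape the result. For example, some misshapen bacterial mutants colonize the mouse gut almost normally from overnight cultures but poorly from growing ones, possibly because they meet gut stresses in their starting state.

Here the weekend adds three light/dark cycles in the wells. For unknown reasons, such cycles progressively damp rhythms and delay phase by about an hour each. Monday's seedlings would look weaker and later, and roughly a quarter might be impossible to fit.

Choose Friday. Transfer both genotypes late in the light period and record from that dusk. Report the percentage of failed fits, and give each failure a relative amplitude error of 1, the worst score, before averaging.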